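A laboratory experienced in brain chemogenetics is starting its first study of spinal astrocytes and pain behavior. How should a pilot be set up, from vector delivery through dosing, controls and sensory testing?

Start with AAV5-GfaABC1D-hM3Dq-mCherry and an mCherry-only control, using six to eight animals each, balanced by sex. In mice, inject 300 to 500 nL at roughly 10^12 genomes/mL unilaterally into L4 to L5, about 250 µm deep. Intrathecal delivery is easier but less localized.

Wait three to four weeks. Check a few animals first with SOX9, NeuN and Iba1, including dorsal root ganglia, because neuronal leak could mimic your effect.

Give both groups CNO (1 mg/kg intraperitoneally) and vehicle, counterbalanced a week apart. Inject awake and let them move freely straight away. At least in rats, anesthesia during dosing can prevent later hypersensitivity, probably by removing touch and movement input. Try 3 mg/kg if expression is good but nothing happens.

After habituation and two postoperative baselines, have one blinded tester measure von Frey thresholds in both hindpaws at 0.5, 1, 2, 4 and 24 hours. Run Hargreaves and rotarod separately, since surgical weakness can distort withdrawal.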